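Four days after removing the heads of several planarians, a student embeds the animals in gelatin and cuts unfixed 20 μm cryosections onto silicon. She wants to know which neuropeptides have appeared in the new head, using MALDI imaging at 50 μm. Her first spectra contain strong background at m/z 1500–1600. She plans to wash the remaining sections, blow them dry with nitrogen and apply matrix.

**Question 1. Which part of her plan most threatens the answer, and would a desiccator help?**

The drying step is the main threat. Washed, unfixed planarian sections can crack as liquid evaporates, and delicate new tissue may be lost. She could then mistake a gap for a region that has yet to make peptides. The likely cause is capillary pressure, about 2γ/r for surface tension γ and pore radius r. A desiccator changes the speed of evaporation but leaves that stress in place.

**Question 2. How should she prepare the sections?**

She should use supercritical CO₂ drying, which avoids a receding liquid surface. Above all, the sections must stay wet until they are in the dryer.

She dips each chip in ice-cold 150 mM ammonium acetate for 10 s and immediately in pure isopropanol for 30 s. She then submerges it in about 10 ml of isopropanol in a critical point dryer. Bone-dry liquid CO₂ goes in slowly for 90 s and at normal flow for 30 s, followed by a 4 min purge, extended if alcohol remains. After 4 min above 1200 psi and 31 °C, she slowly lowers the pressure to 550 psi, with the chamber warm enough to prevent condensation, and vents.

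Finally, she sublimes on about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid and draws peptides into it in a humidity chamber with 1 ml of 5% acetic acid, for 225 s at 85 °C.

**Question 3. How will she know whether to trust the map?**

She should compare photographs taken before washing and after drying, especially at the new head, since some loss is still possible. The background peaks should be gone, and known neuropeptides should coincide with ganglia located in nuclear-stained sections. These checks matter because the method's effects on crack area and peptide recovery have not been quantified.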